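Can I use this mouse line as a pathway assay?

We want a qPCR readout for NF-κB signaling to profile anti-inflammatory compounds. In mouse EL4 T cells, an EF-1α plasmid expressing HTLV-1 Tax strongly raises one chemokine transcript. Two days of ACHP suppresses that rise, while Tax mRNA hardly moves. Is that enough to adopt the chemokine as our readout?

Not yet. Tax protein can decay faster when T cells lose NF-κB activity, so even an unrelated target could fall despite steady Tax mRNA. Reports conflict, and mouse cells may differ, so run a quantitative Tax blot on your qPCR cultures.

If the band weakens, transfect decreasing Tax doses without ACHP, holding total DNA constant. Graph chemokine induction against measured protein, and read off the fold change expected at your treated sample's Tax level. Provided that clearly exceeds one, compute (observed − 1)/(expected − 1). Only a value well below one supports your proposed readout.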